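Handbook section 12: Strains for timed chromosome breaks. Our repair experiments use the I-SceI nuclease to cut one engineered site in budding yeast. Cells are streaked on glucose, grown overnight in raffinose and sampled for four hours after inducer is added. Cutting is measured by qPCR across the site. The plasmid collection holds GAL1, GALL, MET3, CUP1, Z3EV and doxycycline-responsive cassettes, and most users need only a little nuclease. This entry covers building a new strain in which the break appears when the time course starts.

1. Begin with single-copy, full-length GAL1, even if little nuclease is needed. GALL looks safer because its induced output is roughly one-fiftieth as high, but it is leakier in raffinose. Gal80 needs two adjacent Gal4 sites for complete repression, and GALL keeps only one of the pair, which is the probable cause.

2. Make a reporter strain for each candidate, using one verified integrated copy and the same fluorescent protein without a degron. Extra copies distort the comparison, and rapid degradation conceals weak expression. Include any synthetic system you are considering, since these are not automatically tighter.

3. Measure steady-state fluorescence in every medium used before induction, above all the overnight raffinose medium. This step matters most. Glucose adds Mig1 repression, so a promoter can appear silent there and still make nuclease all night in raffinose.

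4. Subtract the signal of reporter-free cells grown in each medium, because autofluorescence can rival a small leak and varies with growth conditions.

5. Calculate leak = corrected uninduced signal / corrected fully induced GAL1 signal. The common denominator puts all candidates on one scale. Rankings can shift with strain and construct, so use your own values.

6. Follow induction and shutoff in single cells with a destabilized reporter, which tracks changes better. Take the tightest promoter that is fast, strong and uniform enough. GALL tends to fluctuate and to fade after about 90 minutes.

7. If GAL1 makes too much nuclease, test a shorter pulse or a destabilized enzyme. Both reduce the dose while leaving repression intact.

8. Maintain the finished strain on glucose. Measure the fraction of cut or altered sites after raffinose growth and in an uninduced culture at four hours. Undetectable fluorescence does not exclude rare irreversible events.

9. If that fraction is too high, shorten the raffinose growth or add a second control over nuclease activity, so that fewer cells are affected early.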